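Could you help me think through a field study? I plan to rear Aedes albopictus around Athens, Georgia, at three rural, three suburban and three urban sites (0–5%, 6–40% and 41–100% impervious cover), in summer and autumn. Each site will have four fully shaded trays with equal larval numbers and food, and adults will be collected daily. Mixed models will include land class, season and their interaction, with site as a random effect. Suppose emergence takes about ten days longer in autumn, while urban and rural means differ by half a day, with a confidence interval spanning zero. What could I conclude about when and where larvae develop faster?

I picture a larva in one of these trays. It has the same food and crowding everywhere, so its pace mostly follows water temperature through each day and night. Autumn water will be several degrees cooler, easily enough to add ten days. In full shade, urban water is probably only a degree or so warmer than rural water, so a small difference there makes sense.

I wonder whether shortening days could arrest it instead. But this species diapauses as an egg, following cues experienced by the mother, so my hatched larva keeps growing. Could cold kill the slowest larvae before I count them? That would shorten the apparent autumn delay, so it would not explain it away. Daily collection blurs timing by under a day, similarly everywhere.

I would conclude that development to adulthood is substantially faster in summer, most plausibly because of warmth, with no detectable urban–rural difference. I would report the half-day estimate with its interval, since three sites per class may leave room for a modest effect, and check the interaction before applying that average to both seasons. For shaded, equally fed containers around Athens that year, season mattered much more than land class appeared to.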